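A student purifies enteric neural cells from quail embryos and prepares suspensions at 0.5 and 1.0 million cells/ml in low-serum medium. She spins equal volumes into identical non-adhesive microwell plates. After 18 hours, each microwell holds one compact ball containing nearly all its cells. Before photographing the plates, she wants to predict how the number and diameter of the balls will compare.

Question 1. When would a denser suspension of these cells give smaller aggregates?

Answer. Expect this in freely rotating cultures above roughly 0.5 million cells/ml, possibly because many clusters start together, exhaust the free cells and fuse poorly.

Question 2. Can that happen here?

Answer. No. Each microwell gathers its cells into one ball, so the plate fixes the number.

Question 3. What should she predict?

Answer. Counts will match. With similar packing, twice the cells gives twice the volume, so diameter rises by the cube root of two, about 1.26-fold.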